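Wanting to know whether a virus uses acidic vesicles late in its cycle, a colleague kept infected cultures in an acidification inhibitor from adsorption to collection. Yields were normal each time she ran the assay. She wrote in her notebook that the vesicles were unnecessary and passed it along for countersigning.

I would hold off signing. Leaving a drug on through a stage does not reliably test that stage, since the identical dose newly applied during rapid multiplication may cut yield severely. The generality of this is uncertain, so she should check. She needs to find her virus's exponential phase, stagger first exposures closely before, across and after it, and compare titer and RNA with matched controls at one harvest. Her conclusion stands only if none of these treatments inhibits while vesicle pH is demonstrably neutralized.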